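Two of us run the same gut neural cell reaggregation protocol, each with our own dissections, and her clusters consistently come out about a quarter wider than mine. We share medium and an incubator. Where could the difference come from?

My best bet is that you seed at different densities, or she dissociates more gently. A quarter wider means roughly twice the volume per cluster. I'd check these in order.

1. Your live cell input may differ, especially if you seed by number of guts. You may be the one seeding more, since embryonic avian enteric cells rotated overnight tend to make smaller, much more numerous clusters above roughly 0.5 million cells/ml. Count each other's suspensions with trypan blue and seed equal volumes at about 0.3 million cells/ml. Other setups may behave differently, so also try half and double your usual density.
2. Your dissociation may differ. Longer digestion and harder pipetting damage adhesion, while gentler handling leaves clumps that get a head start. Photograph both suspensions at seeding, and match enzyme time, strokes and straining.
3. You may be collecting different tissue. Compare embryo stage, gut boundaries and how much mesentery remains, since mesenchyme changes the cell mix.
4. You may measure differently. Score the same images blind with one minimum size cutoff, which is worth doing first because it needs no new cells.

The quickest experiment is a crossover. Each of you dissects, then hands half the tissue to the other to dissociate. Have one person count and seed all four suspensions on one plate and measure them. If size follows the dissector, it's the tissue, and if it follows the dissociator, it's the handling. If the gap vanishes, it was probably seeding, plate setup or measurement.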